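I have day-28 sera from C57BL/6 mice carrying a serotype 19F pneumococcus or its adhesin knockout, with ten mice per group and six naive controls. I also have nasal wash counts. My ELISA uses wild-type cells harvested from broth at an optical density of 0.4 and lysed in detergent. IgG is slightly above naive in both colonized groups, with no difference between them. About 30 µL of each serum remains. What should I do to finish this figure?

Spend some of that serum on a second coating. Your mice responded to bacteria growing as biofilms, whose proteins differ from those of broth cells. Your plates may lack the targets that distinguish the groups.

First verify with crystal violet that the 19F parent builds a substantial biofilm. If it does not, include a strain that does. Dilute it 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a polystyrene dish, and leave it for 24 hours at 37°C in 5% CO₂. Wash twice with PBS and collect what adheres. Lyse this alongside fresh mid-log cells, match protein by BCA, and coat each at 2 µg/mL overnight at 4°C.

Use these wild-type lysates for every mouse, including the knockout and naive groups, titrating around 1:1,000. Plot both background-corrected readings and each animal's biofilm-to-broth ratio, flagging denominators near zero. Naive sera should stay low on both. If a difference emerges, consult your wash counts for unequal exposure. None is guaranteed, because even a biofilm-deficient mutant can induce normal reactivity.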